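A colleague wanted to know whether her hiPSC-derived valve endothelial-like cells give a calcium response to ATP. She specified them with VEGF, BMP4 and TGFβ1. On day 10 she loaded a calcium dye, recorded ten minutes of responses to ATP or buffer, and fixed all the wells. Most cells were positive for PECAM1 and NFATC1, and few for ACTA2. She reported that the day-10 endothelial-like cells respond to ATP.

Her reading is sound. Cells specified with BMP4 and TGFβ1 can slip toward a mesenchymal state during further culture, which makes day-10 staining inadequate for controls that must last another week. Her experiment ended on day 10, however, so the stain describes the very cells she recorded. She can keep the recipe and analyse ATP against buffer as usual. Reports on later stability are mixed between labs, so she should check uninduced cells over time if she ever extends the experiment.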